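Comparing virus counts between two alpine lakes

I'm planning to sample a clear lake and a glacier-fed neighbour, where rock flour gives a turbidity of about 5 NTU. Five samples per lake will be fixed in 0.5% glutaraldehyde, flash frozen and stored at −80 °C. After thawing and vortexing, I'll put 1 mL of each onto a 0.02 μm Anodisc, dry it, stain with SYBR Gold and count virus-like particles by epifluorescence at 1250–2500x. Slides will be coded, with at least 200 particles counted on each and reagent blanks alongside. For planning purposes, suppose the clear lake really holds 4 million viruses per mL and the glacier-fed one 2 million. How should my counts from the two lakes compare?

What I would be counting is dye bound to nucleic acid, so rock flour could interfere by hiding those dots or imitating them.

For masking, I roughly estimate that 5 NTU means 5–10 micrograms of mineral in 1 mL. As micrometre-sized grains, that covers several square millimetres of a filtration area of roughly 200–300 square millimetres, assuming a standard 25 mm disc. Coverage is therefore a few percent, perhaps approaching ten for very thin flakes. Halving the count would require something like half the surface to be obscured. The grains are also largely translucent, and viruses attached to them are still collected and often visible.

If the glacial water held no viruses, would I still see dots? Some minerals fluoresce or take up stain, which reagent blanks would not reveal. However, I would expect mostly dim or irregular grains, distinguishable at this magnification from sharp, bright pinpoints, and too few convincing mimics to rival two million viruses.

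I would expect counts near 4 million per mL in the clear lake and 2 million in the glacier-fed one, perhaps slightly lower in the latter. The roughly twofold difference should come through with the method as planned.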